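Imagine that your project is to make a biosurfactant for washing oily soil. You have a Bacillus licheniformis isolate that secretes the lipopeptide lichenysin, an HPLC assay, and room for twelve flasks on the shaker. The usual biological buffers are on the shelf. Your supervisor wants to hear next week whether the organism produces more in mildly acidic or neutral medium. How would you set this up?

A titer reflects the buffer as well as the pH. In Bacillus subtilis, 100 mM MES can lower lipopeptide output severalfold relative to MOPS. Pick buffers by pKa, and you may blame acidity for that loss. So give every pH the same buffer, 100 mM MOPS, and tolerate a little extra drift, measuring as you go. Whether your species responds similarly is uncertain; testing both buffers at one pH will tell you. And take samples twice a day for three days or longer, because some lipopeptides, like surfactin, can arrive late, while others, like mycosubtilin, can crest and fade.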